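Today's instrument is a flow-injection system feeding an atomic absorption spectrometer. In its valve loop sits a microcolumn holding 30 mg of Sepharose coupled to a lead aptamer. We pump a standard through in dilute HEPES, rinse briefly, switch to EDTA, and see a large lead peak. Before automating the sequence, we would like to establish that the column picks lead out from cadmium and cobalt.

That peak cannot establish recognition, because in dilute buffer DNA tends to hold divalent metals whatever its sequence. Your carrier must suppress this background. Change it to 5 mM MgCl₂ alone at pH 6.0. At 4 °C, condition, load and wash with 5 mL, then elute with EDTA at room temperature, pausing the flow. Repeat on a poly-T column, measuring all three metals in every fraction. Expect roughly 80% lead recovery against 10% on poly-T, with cadmium and cobalt mostly washed away. Confirm those figures in your own flow system.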